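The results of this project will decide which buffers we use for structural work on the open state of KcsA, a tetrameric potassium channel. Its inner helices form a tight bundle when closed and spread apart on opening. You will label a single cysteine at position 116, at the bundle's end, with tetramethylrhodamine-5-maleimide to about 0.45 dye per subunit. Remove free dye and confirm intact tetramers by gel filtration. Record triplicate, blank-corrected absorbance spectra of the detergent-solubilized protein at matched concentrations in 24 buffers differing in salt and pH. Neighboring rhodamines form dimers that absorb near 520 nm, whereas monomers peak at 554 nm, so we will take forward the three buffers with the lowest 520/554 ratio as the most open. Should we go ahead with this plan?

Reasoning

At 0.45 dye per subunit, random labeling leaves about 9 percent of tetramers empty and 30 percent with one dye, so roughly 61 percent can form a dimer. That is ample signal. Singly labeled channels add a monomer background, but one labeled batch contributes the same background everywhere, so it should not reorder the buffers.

But which end of that order is the open one? The plan equates closer sites with more dimers, yet stacking also requires two flat ring systems to lie face to face. This maleimide has almost no linker, and it sits on a tightly packed bundle. The closed channel might hold the dyes close together at the wrong angles, while opening could either let them align or pull them out of reach.

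Geometry alone will not choose between those outcomes. What has been observed experimentally for this labeled channel is that the 520 nm band tends to grow on opening. Greater freedom to orient is the suspected reason, and the evidence is confined to one dye at one site.

I would not go ahead with this selection rule, because the lowest ratios would probably pick closed channels. Rank the buffers by fluorescence anisotropy instead, which rises as separation reduces energy transfer between the dyes. Calibrate it in known closed and open conditions against a sample carrying 0.05 to 0.1 dye per subunit, and check that fluorescence lifetimes stay constant.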